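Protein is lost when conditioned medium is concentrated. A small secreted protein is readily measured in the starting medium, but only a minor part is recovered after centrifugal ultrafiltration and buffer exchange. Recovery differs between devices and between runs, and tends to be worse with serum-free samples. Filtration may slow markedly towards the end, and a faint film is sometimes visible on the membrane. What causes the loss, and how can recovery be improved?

The likeliest cause is adsorption to the membrane and plastic, which is worse without serum proteins to block them. The film and slowing suggest additional aggregation from overconcentration, and a small protein may also pass through.

To distinguish these, assay the input, retentate, flow-through and an SDS rinse of the membrane on one blot, accounting for volumes.

1. Protein in the rinse, or missing altogether, suggests adsorption. Use regenerated cellulose and low-binding tubes, and pre-block the device with 1% BSA or 5% Tween 20 for at least an hour, then rinse well. Add 0.1 mg/ml BSA to the sample if downstream work allows.

2. Loss that rises late in the spin suggests aggregation. Clarify the medium first, mix every 10 minutes, stop at about tenfold concentration and never spin dry. Keep about 150 mM salt in the exchange buffer, with the pH at least one unit from the isoelectric point.

3. Protein in the flow-through means the pores are too large. Choose a cutoff no more than a third of its mass, usually 3 kDa.

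Always rinse the membrane with a little buffer and pool it with the retentate. If recovery remains poor, use affinity or ion-exchange capture followed by a desalting column. For blots alone, deoxycholate and TCA precipitation is simpler, but avoid pre-blocking agents if mass spectrometry follows.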